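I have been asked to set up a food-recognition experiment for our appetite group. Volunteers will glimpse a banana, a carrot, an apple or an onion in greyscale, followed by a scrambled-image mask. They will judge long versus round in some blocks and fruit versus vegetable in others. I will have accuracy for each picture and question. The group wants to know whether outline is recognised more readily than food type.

My first thought is to pick a delay from average accuracy, but that would miss a mask that hides the banana and carrot especially well. The outline question would group those pictures, while food type would split them.

That arrangement typically favours the grouping judgement when experienced observers view 1, 3, 7 and 9 under superimposed O, T and X. Guessing on unseen trials is the leading explanation, though it is incompletely tested and shape may simply take less information. I cannot assume the same for food, since other setups can favour meaning.

So I will start with a present/absent block at a mid-range delay, interleaving about 50 trials per picture with 50% blanks. I will compare long with round, and fruit with vegetable. Narrow confidence intervals showing similar detection let me keep identical settings, while wide ones call for more trials. An imbalance would not tell me what caused a gap, but it would mean I need the full model.

For that, I need both judgements plus detection, half blank, at about seven onset delays from chance to ceiling. I will pilot 8 to 100 ms and allow about 100 trials per task per delay, roughly three hours each.

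I will fit each person's hits and false alarms using accuracy = s+(1−s)g. The chance of seeing an item is s = 1−exp(−(delay/α)^β), with one α per picture across tasks, a separate α for seeing absence, and a single β. One guessing rate per task sets g, the chance of guessing that item's answer. U-shaped masking would need another curve.

Then I will swap the picture α values for one per task, keep the other parameters and refit. If the picture model's AICc is over 10 lower, I will tell the group that processing need not differ, though an extra task effect is possible. Otherwise, I will report the gap as unexplained.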